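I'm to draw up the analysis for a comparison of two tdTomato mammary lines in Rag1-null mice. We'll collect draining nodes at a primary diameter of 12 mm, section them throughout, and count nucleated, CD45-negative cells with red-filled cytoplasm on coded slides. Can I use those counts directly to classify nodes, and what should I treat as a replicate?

The usual worry, missing small deposits between levels, is met by sectioning throughout. I do notice that we identify cells by a protein that can be shed, and that misleads wherever some resident stores it and passes the scoring rule. In immunocompetent mice, follicular dendritic cells do both. They gather tdTomato without any metastasis and lack CD45, so they must be picked out with CD21/35 and IgD.

That storage needs mature follicular networks, and apparently antibody. Rag1-null mice have no mature B cells, so they develop neither. Macrophages can still swallow tumour material, but our rule already rejects CD45-positive cells and mere specks.

I can therefore use the counts with no added stains. The primary tumours are size-matched, so I'll set the positivity cutoff beforehand, pool the sections from each animal, and treat each mouse as one replicate.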